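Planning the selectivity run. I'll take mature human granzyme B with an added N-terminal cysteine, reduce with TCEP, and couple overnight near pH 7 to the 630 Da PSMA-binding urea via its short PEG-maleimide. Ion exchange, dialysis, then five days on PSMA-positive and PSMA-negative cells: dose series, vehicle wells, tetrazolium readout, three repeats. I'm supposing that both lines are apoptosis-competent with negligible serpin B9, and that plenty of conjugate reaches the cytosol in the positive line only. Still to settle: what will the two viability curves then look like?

Killing needs delivery and an active protease. Delivery is assumed, so the question is whether this construct can cut anything. Granzyme B becomes active when its two-residue propeptide is removed and the free amino group of the new N-terminal isoleucine tucks into the protein. There it forms a salt bridge with Asp194 (chymotrypsin numbering), which organizes the substrate pocket and oxyanion hole. My added cysteine ties up that amino group in a peptide bond, effectively restoring a propeptide, and the PEG-urea only lengthens it. I can't count on anything in the cells trimming it back precisely. The conjugate can therefore bind PSMA and enter, but will cleave essentially no Bid or procaspase-3, however competent the cells are.

I should move the cysteine to a C-terminal linker, keep the native Ile-Ile-Gly-Gly start, and compare Ac-IEPD-pNA cleavage with unmodified enzyme before plating cells. With the present construct, I expect both curves to be flat, near 100% of vehicle, with no selective killing of the PSMA-positive line.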